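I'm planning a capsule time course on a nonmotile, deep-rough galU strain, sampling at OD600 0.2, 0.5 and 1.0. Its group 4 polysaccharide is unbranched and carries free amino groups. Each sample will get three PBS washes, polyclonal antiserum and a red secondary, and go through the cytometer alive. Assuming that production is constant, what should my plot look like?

Your design treats the least processed sample as the most faithful one. That often proves wrong, because an assay recognises just a small piece of the specimen, and that piece can outlive the rest. Nematode researchers may put up with glaring gut fluorescence in live animals for fear of cooking their reporters. Yet a moment in very hot water clears most of the glare, nobody knows how, and generally spares reporters fastened in membranes.

For you the unused treatment is aldehyde fixation, and the hardy piece is the epitope. Working live has a different drawback in these bacteria, namely staining that can be low and changeable, probably because handling dislodges capsule. Instead of a high, flat line, you may get a low, jagged one and mistake it for growth-phase regulation.

Put dilute formalin ahead of the washes. Although it reacts with amino groups, polyclonal binding survives, and that reaction is probably what keeps the capsule attached. At each time point, pellet gently once and resuspend to 2 × 10^7 cells/mL in PBS containing 0.5% formalin, about 0.2% formaldehyde. Agitate overnight at room temperature, then wash and stain everything together. Confirm the benefit beforehand on split cultures, with a polymer-negative control.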